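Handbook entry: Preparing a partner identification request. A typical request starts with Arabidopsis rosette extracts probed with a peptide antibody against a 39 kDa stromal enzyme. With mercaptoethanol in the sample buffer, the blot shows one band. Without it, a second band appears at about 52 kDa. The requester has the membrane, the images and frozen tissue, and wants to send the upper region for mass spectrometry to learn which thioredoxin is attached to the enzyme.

Total leaf extract is dominated by the Rubisco large subunit (RbcL), which runs at 50–55 kDa and can give more nonspecific antibody signal when reductant is omitted. Suspect RbcL first, and complete these steps before booking the analysis.

1. Prepare one extract and split it into reduced and unreduced aliquots, so that only the reductant differs. Trap thiols first by acid extraction and alkylation, because disulfides can form after grinding.
2. Stain the membrane for total protein and overlay the antibody image. Provisionally count a band that shares RbcL's position and shape as background. The expected mass is no defense, since any 35–45 kDa protein plus a thioredoxin lands near there.
3. Run a knockout of the enzyme **without reductant**. This is the deciding control, because a band that persists cannot contain the enzyme. A clean reduced lane says nothing about background in an unreduced one.
4. If there is no knockout, probe unreduced lanes with preimmune serum, an unrelated antibody and secondary antibody alone, or deplete Rubisco. These tests ask whether the signal depends on your antibody or on Rubisco.
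5. Compare the monomer between lanes. A complex should draw signal from it, so a strong new band with no monomer loss favors background. This is only a clue, since forms can transfer and be detected differently.
6. Submit samples only once the band is shown to contain the enzyme. Surviving thiol trapping does not show this, and a slice from this region will be rich in RbcL either way.

Until then, record the band as possible nonspecific detection of RbcL, not interpreted as a form of the enzyme. Evidence for this background effect is limited and its mechanism is unknown. Your antibody may behave differently, and a real complex could comigrate, so let the controls decide.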